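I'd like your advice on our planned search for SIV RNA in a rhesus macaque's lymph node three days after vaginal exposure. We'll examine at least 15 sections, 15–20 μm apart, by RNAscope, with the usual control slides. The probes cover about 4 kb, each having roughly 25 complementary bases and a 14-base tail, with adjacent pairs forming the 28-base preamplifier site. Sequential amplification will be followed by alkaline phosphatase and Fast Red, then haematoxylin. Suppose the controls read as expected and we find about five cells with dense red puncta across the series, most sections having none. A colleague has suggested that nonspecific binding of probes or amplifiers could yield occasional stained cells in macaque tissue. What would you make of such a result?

The colleague's suggestion can be weighed against what it takes to make a signal. A stray probe carries only a 14-base tail, too short to hold the preamplifier stably under assay conditions. Two probes must bind side by side to form the full site, and a visible dot generally needs several such pairs. Accidental binding or a stuck amplifier can give an isolated dot, but dense puncta would require many such events in one cell while its neighbours stayed blank. Stickiness of that degree, or residual endogenous phosphatase, should also appear on the negative control slides. It is an unlikely explanation here.

A second question is whether real SIV signal means that a cell is infected. Virions trapped on follicular dendritic cells give a diffuse, lattice-like pattern, and little trapping is expected by day three. A provirus, even if accessible, would supply only a dot or two. Dense signal confined to a cell body fits active viral transcription much better than either.

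The rarity is also reasonable. At three days, dissemination from the mucosa is just beginning, so mostly empty sections are expected. Spacing of 15–20 μm exceeds a lymphocyte's diameter, making repeat counts of one cell unlikely.

The result is best read as genuine, rare SIV RNA-positive cells, very probably productively infected, showing that infection has reached this node by day three. Five cells support their presence, although they give only a rough measure of their frequency.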